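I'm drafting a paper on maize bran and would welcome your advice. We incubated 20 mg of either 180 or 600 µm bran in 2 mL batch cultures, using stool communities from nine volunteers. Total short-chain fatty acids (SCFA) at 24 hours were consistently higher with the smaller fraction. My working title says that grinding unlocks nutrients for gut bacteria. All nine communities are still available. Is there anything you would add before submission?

I would add one experiment, because your title names a cause that the bran tubes cannot isolate. Plain glass beads can give a modest SCFA boost, larger with finer beads, even in cultures grown for 24 hours on 5% glucose.

First, wash 180 and 600 µm beads and weigh out 0, 20, 40, 200 and 500 mg portions.

Next, add 2 mL of medium containing 5% glucose to every tube. Your bran-free medium alone could leave the bacteria too hungry to reveal anything. Also try a glucose level that gives bran-like yields.

Then add 1% overnight culture from each volunteer, incubate anaerobically for 24 hours at 37°C, and fit SCFA ~ bead size + bead mass + (1 | donor). Check for alkali leaching with sterile and inoculated pH readings and a second bead material.

Finally, set the bead size gap beside the bran gap at comparable area, 6 × mass / (density × diameter). If this rough comparison suggests an appreciable physical share, soften the title. Not every lab sees the effect, so wait for your own result.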